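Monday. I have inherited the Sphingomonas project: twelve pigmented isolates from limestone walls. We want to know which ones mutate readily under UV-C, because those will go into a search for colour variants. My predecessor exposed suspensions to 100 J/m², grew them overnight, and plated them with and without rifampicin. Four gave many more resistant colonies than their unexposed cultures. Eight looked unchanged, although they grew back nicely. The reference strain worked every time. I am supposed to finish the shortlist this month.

Can I drop those eight? I only see mutants that lived, and nobody counted survivors. If the lamp killed nearly everything, a few cells could still have filled the tube by morning. The reference may just be tougher, and repeating the exposure would repeat the bias. For now I will write "inconclusive; lower doses not tested" and assume nothing about their error-prone polymerases.

What I need most is gentler exposures. I will divide independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m², matching medium, density and depth, with Pol V-positive and Pol V-negative controls alongside. I must plate for survival straight from those suspensions. After a night of regrowth in the dark, I will divide resistant counts by viable counts. Induction at each dose is the median of those frequencies over the unexposed median, and I will use rank tests corrected for multiple comparisons.

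The support for this range comes from a few pseudomonads, so my own curves must guide me. If 2 J/m² works best or still kills heavily, I go lower.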